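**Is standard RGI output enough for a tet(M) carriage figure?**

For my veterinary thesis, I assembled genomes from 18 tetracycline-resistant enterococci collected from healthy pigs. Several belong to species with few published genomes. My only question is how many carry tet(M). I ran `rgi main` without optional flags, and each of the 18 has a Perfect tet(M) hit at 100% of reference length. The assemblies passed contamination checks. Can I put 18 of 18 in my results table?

**Best answer**

Yes, you can report that as it stands.

The time to distrust a default RGI count is when some genomes appear to lack the gene. CARD sets a bitscore cutoff for each model, and a slightly different but complete allele can land just beneath it. That hit is graded Loose and left out, so carriage looks lower than it is. This deserves particular attention in poorly represented species, where you would check the apparent negatives by examining Loose hits for identity and coverage and running ResFinder.

You have no apparent negatives. Every genome has a Perfect hit, meaning that the predicted protein matches the reference along its whole length. The cutoff has hidden no carrier, and displaying weaker hits could not raise a count that already includes everyone.

Give the software version, database version and settings, and say that tet(M) was detected in all 18 isolates. Make clear that they were chosen for tetracycline resistance, so readers do not take the figure as prevalence among pig enterococci generally.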